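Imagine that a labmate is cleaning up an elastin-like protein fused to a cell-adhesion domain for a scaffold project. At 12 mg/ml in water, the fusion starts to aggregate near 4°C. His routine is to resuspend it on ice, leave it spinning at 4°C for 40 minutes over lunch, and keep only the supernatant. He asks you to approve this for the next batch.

That long spin risks discarding product. Because the transition spans a temperature range, a protein like this can stay mostly in the supernatant yet lose more as spinning continues. This is known for the hydrophobic construct ELP[V2Y-45], so his fusion needs its own check. He should pre-chill the rotor, try 2 minutes at 4°C and 17,000 g, and save the pellet. A gel of volume-matched pellets and supernatants from both spin times will show loss and purity. Unless the long spin pellets negligible product, approve only the shortest run that cleans adequately.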